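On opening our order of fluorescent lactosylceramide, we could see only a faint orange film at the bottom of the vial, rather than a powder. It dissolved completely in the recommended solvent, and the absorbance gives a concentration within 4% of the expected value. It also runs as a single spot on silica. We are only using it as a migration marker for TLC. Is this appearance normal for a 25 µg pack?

Yes, that is normal. A 25 µg portion is far too little to form a visible heap of powder, and lipids in these amounts are usually dispensed in solution and dried down, leaving a thin film. Orange is also the expected color for common green fluorescent tags when concentrated. Your absorbance reading confirms the amount and the single spot shows no obvious fluorescent breakdown products, so you can go ahead and use it.

To get the most from the vial as a TLC marker:

1. Keep the stock at -20 °C in the dark, in glass with a PTFE-lined cap. Evaporation is the likeliest way for the concentration to drift, so mark the liquid level and keep a separate working dilution for routine use.

2. Let the vial reach room temperature before opening to keep condensation out, and check that everything is still dissolved. If the solvent contains chloroform, use a glass syringe or capillary.

3. Start with about 5 to 20 ng per lane for a fluorescence imager, or 50 to 100 ng for viewing by eye under a lamp. Apply it in small portions, drying between them, to keep the spot tight. At those loadings the pack will cover hundreds of plates.

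4. Run the marker on every plate, since migration shifts with humidity and tank saturation. Your present solvent system is fine if it separates the lipids you care about. Otherwise, chloroform, methanol and water at 65:25:4 is a good starting point.

5. Image the plate soon after drying and before any charring or staining, which can destroy the fluorescence.

Bear in mind that the tag changes mobility, so this marks the position of lactosylceramide carrying the same label and linker, and natural lactosylceramide may run differently. If a sample band ever sits slightly off the marker, spot the two together in one lane to see whether they really separate.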